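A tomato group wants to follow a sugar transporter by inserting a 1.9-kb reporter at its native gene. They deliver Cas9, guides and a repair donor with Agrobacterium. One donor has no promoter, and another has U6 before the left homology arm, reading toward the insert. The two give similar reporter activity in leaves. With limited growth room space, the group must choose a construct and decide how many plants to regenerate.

Question 1. Do the readings justify abandoning U6?

No. They show only that left-end, forward U6 gave no detectable help at this gene. A promoter that is ineffective there can give a severalfold gain from the right end, reading backward. Insert length is not a reason to reject it either, since the intended opening of the donor duplex may need only partial transcripts. Giving up now has a cost, because promoterless donors can leave an entire regeneration effort without a knock-in.

Question 2. What comparison should determine the choice?

The group should add a third, otherwise identical donor with U6 beyond the right arm, antisense to the insert. Each whole module needs flanking guide sites for release from the T-DNA, and the reporter should be in frame and contain an intron. They should infiltrate all three with the same nuclease and guides, wait two days, and calculate each donor's activity divided by promoterless activity. After at least three independent experiments, the best donor goes forward. Right-end reverse is the default if screening proves impractical, although that preference rests on little evidence and may not hold in tomato. Attributing a gain to transcription would also take an inactive-promoter control.

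Question 3. How do they get from that donor to a verified line?

To save space, they can consider vCas9, which makes staggered cuts, and tethering. Tethering uses piggyBac terminal repeats around the donor and integration-defective piggyBac transposase on the Cas9 C-terminus. The combined gain will probably be smaller than the product of the separate gains.

A 95% chance of at least one event requires n = ln(0.05)/ln(1−p) plants. With an assumed knock-in frequency of p = 0.05, they need 59. They should sequence both junctions of each candidate using primers outside the arms, verify full-length insertion, and check segregation in the next generation.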